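Dear student,

A cryogenic mill is meant to turn dried root into fine powder. Yet its highest rate can give coarser particles than a moderate one, possibly because the magnetic field reverses before the hammer lands properly. Grinding for longer doesn't repair the loss.

Yeast geneticists meet something similar when they use an auxin receptor to remove a tagged protein. The strongest receptor expression can remove less, perhaps because surplus receptors fail to bridge target and degradation machinery. By different routes, maximum effort gives a poorer result. That brings me to your plan.

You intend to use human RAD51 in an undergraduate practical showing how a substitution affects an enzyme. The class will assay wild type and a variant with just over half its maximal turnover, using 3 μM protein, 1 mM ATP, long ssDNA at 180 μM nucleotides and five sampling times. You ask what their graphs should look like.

You too have turned one control right up without trying the middle, where performance is often best. DNA is your milling rate, or your receptor supply. The class may draw two nearly identical lines and decide that the substitution does nothing.

Neither analogy locates the optimum, but for RAD51 it lies near three nucleotides per protomer. Beyond it, wild type slows, for uncertain reasons, and can meet the variant's rate. Cut the DNA to 9 μM nucleotides. Beforehand, titrate both proteins between 0 and 90 μM, with several points around 9. If the variant's peak is lower but unshifted, your students can also argue against poor binding as its problem.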